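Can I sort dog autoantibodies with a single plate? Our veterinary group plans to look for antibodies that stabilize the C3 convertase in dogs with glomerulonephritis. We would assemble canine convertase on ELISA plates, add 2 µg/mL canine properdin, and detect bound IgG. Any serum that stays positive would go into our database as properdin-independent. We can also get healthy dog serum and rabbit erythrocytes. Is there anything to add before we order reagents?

Add a functional check. In human C3 glomerulopathy, some sera stabilize the convertase only when properdin is blocked, yet most of them remain ELISA-positive at 2 µg/mL properdin, which removes only part of their binding. Your rule would call them independent, and an ordinary whole-serum functional assay would miss them. Dogs may or may not behave this way, so start with a few sera that bind with properdin present.

1. Confirm that the properdin inhibitor Salp20 works in dog serum. The amounts and times below are for human serum and could need adjusting.
2. Mix each test serum 1:1 with normal dog serum.
3. Run the two-step rabbit erythrocyte hemolytic assay with and without Salp20, at 6.25 µg/mL of undiluted serum. This comparison is what assigns the subtype.
4. Score at 30 and 40 minutes with properdin active, and at 50 and 60 minutes with it blocked, relative to pooled normal serum treated the same way.
5. Set each condition's cutoff at the healthy dog mean plus three standard deviations. Exclude outliers, as healthy animals might carry this activity just as some healthy people do.
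6. Call stabilization in both conditions independent, only with Salp20 inhibited, and only without it dependent.

For support, run the ELISA at zero and 0.5–4 µg/mL properdin. Subtract the C3b-only signal, normalize to zero properdin, and fit a three-parameter logistic curve. Independent antibodies lose binding too, so a decline alone settles nothing. Human inhibited samples lose half at roughly 1–4 µg/mL and independent ones need more, but that is only a rough guide, so compare your curves with functionally typed dog sera.

If even one pilot serum works only with properdin blocked, drop the plate rule and type every dog by function. Meanwhile, enter positives as "binds convertase, subtype undetermined".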